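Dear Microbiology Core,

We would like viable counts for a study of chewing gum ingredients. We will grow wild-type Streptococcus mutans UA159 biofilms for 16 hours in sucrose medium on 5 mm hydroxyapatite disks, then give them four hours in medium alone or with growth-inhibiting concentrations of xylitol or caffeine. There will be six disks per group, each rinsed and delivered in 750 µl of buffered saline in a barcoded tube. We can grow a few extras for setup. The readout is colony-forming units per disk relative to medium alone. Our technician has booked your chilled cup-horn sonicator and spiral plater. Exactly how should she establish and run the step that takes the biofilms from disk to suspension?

After sixteen hours in sucrose, these cells will be chains embedded in sticky, insoluble glucan. They then spend four hours either growing or inhibited. The rinse discards loose cells, which is acceptable because I want what remains on the disk, and a short, equal wait in saline should change little.

Sonication gives each living cell several possible fates. It can stay attached, come off in a clump that makes one colony, separate and be counted, or die. Longer treatment improves dispersal while increasing damage. Chilling deals with heat, and closed tubes prevent loss, but neither prevents cavitation injury. The 750 µl should cover a 5 mm disk comfortably.

Ordinarily I would find the time giving maximal counts from spare untreated disks. Here, though, xylitol or caffeine could alter matrix, chain length or envelope strength. Treated biofilms might disperse sooner, masking inhibition, or die sooner, exaggerating it. S. mutans is physically tough and most of the matrix predates treatment, so I expect overlapping plateaus. Still, untreated extras cannot show that, and six replicates would simply repeat any bias. Sampling each spare tube cumulatively covers all three conditions cheaply, and small withdrawals barely change the volume. Once the suspension is dispersed, dilution and spiral plating are routine.

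She should sonicate two extra disks per condition, chilled, at fixed mid-range amplitude and position, pulsing ten seconds on and off. Dilute and plate 10 µl at 0.5, 1, 2, 4 and 8 cumulative minutes of sonication, checking dispersal microscopically. Run all study disks in their delivery tubes at the shortest time on all three count plateaus, then vortex, dilute and plate promptly. Unequal recovery is only a risk, and I am fairly confident one setting will serve.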